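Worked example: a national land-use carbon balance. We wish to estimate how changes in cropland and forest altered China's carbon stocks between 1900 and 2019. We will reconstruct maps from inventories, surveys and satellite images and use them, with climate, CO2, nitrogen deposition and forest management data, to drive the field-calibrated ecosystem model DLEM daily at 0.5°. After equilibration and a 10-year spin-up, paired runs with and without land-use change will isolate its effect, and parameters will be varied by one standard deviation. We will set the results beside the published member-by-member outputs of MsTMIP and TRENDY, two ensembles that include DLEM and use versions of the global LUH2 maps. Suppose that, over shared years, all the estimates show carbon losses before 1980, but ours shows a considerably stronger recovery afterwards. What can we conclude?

What does this recovery actually respond to? It is a simulated difference between runs with and without land-use change, so it reflects both the maps and DLEM's rules for growth and decay. More forest expansion after 1980 would raise it, but so would a model that regrows forest unusually quickly.

I therefore wonder whether I am just seeing DLEM's peculiarities. If the maps made no difference, the DLEM members of MsTMIP and TRENDY should recover about as strongly as our run. Those outputs are available individually, and ours is considerably stronger than the estimates that include them. That largely removes model choice as the explanation. Agreement on earlier losses also argues against a general bias towards storing carbon.

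The match is imperfect, because model versions, forcing and forest management can differ. Pairing removes much of the direct climate, CO2 and nitrogen effect, although their interactions with regrowth remain. These could alter the gap's size, but would have to rival decades of extensive afforestation to explain it entirely, which seems unlikely. The short spin-up follows equilibration, so I wouldn't expect it to create a divergence eighty years later.

I would conclude that land-use change caused carbon losses before 1980 and a recovery afterwards, and that the stronger recovery most likely comes mainly from the reconstructed land-use history, with the global maps probably underrepresenting China's forest expansion. The magnitude remains a DLEM estimate, whose parameter range omits structural uncertainty. Running our exact configuration with LUH2 would quantify the maps' share.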